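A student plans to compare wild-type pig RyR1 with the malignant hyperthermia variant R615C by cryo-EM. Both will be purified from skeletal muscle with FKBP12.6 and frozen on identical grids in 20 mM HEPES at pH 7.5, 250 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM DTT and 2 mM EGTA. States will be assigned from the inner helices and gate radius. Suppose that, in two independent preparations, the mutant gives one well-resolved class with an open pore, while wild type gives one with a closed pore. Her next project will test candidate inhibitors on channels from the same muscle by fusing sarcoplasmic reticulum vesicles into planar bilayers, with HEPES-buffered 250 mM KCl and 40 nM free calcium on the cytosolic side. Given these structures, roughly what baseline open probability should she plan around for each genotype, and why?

One well-resolved open class makes it tempting to assign the mutant an open probability near one, and wild type a value near zero. But a class contains only the particles that came through purification, freezing, picking and classification, and were alike enough to align. Flexible or intermediate channels may be spread among poor classes and discarded. Even a clean open map therefore does not tell us what fraction of the original channels were open, much less how long each stays open in a membrane.

Could the difference simply be an accident? Two independent preparations make that unlikely, although they would reproduce any systematic bias. Assigning states from the inner helices and gate rules out mistaking a movement of the cytosolic shell for opening, and 2 mM EGTA makes activation by stray calcium implausible. The reasonable reading is that R615C makes the open state easier to reach under these conditions.

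Those conditions, however, include CHAPS with very little lipid. Removing the membrane changes the forces on the pore helices, and purification can strip away regulators such as calmodulin. A mutation that modestly destabilises the closed state might tip the channel open in detergent while leaving it mostly shut in a bilayer.

Now consider the recording solution. RyR1 is activated by micromolar calcium, so 40 nM, with no ATP or caffeine, provides very little stimulus. The animal offers a useful check as well. Pigs carrying R615C have largely functional muscle until anaesthetics or stress trigger a crisis. If their channels were mostly open at resting calcium, which is around 100 nM, their sarcoplasmic reticulum could not hold its store.

She should plan around an open probability near zero for both genotypes, roughly 0.01 or less, with the mutant perhaps somewhat higher. We can be confident that both will be mostly closed, though much less sure of their ratio. Since that leaves almost nothing to inhibit, she should record the baseline and then raise cytosolic calcium to about 10 µM to test her compounds.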